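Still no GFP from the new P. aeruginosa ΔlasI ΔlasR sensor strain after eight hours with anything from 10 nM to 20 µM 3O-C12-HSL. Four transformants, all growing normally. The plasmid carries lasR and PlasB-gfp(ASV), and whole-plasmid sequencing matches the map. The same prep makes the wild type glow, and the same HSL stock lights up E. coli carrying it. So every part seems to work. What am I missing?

My best bet is that the plasmid doesn't make enough LasR in Pseudomonas. Neither control tests that: the wild type has its own chromosomal lasR, and E. coli only shows that the cassette is expressed in E. coli. Check what drives lasR on the map, including its ribosome binding site and whether the promoter needs an inducer. These sensors often use Plac, which can be too weak in P. aeruginosa to give any response, even with no LacI to repress it. It does work in some strains and constructs, so test yours.

The quickest test is to put the plasmid into a ΔlasI single mutant and run it beside your strain with solvent alone, 1 µM and 10 µM HSL for at least six hours. If only the single mutant lights up, LasR supply is the likely problem, and the simplest fix is to use that strain as your sensor. If you only have a ΔlasR mutant, see whether the plasmid restores its GFP and skim milk clearing. If you need the double deletion, drive lasR from a promoter known to work in your host, or integrate it with its native promoter using mini-Tn7, then repeat the test.

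Next is output too weak or late to see. The lasB promoter needs high cell density for full output and gets help from the rhl system, while the ASV tag can limit GFP accumulation. Follow a well-aerated culture into stationary phase in LB with 50 mM MOPS at pH 7 to preserve the HSL. Check washed cells by microscopy or cytometry against a plasmid-free control, since medium and pyoverdine fluorescence can hide a small response. If you find one, switch to stable GFP or the more sensitive rsaL promoter.

If LasR supplied from a proven construct still doesn't rescue it, suspect the host, since all four transformants would share any secondary mutation picked up during the deletions. Try an independently made double mutant, or sequence yours alongside its parent.

Before building anything, run a gfp colony PCR on those four and streak the empty host on your selection. A resistance marker left over from making the knockouts could let plasmid-free cells pass as transformants.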